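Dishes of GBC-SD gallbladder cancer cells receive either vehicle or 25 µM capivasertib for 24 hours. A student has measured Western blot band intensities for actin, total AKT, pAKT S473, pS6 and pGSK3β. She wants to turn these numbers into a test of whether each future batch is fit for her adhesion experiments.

Within the linear range, a band's intensity is I = k × L × c, where k is detection efficiency, L is the material loaded and c is the target's abundance. Dividing by actin cancels L. Dividing again by the vehicle value from the same blot cancels the detection factors:

F = (band/actin in treated cells)/(band/actin in vehicle).

Total AKT could replace actin only if treatment left its abundance alone. Sustained ATP-competitive inhibition can lower it, so F(AKT) may be below 1 in a perfectly loaded lane. Likewise, the fold change in pAKT/total AKT equals F(pAKT)/F(AKT), which grows whenever the denominator alone shrinks.

The test must therefore rest on the kinase's output. Require even actin and F(pS6) below a cutoff, confirmed by reduced pGSK3β. Permit F(AKT) below 1 without demanding it, since loss is not universal.

The algebra supplies neither the cutoff nor the direction of pAKT, which usually increases but can decrease in some settings. Obtain both beforehand from about three independent pilots, checking that treated samples pass and vehicle pairs fail.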